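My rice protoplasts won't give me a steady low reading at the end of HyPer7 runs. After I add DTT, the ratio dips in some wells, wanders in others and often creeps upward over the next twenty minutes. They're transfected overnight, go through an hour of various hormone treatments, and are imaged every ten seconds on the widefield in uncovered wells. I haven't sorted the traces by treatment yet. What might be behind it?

The likeliest problem is DTT itself. HyPer7 is often mostly reduced already and responds poorly to it, while DTT oxidizing in open wells can generate peroxide. Frequent illumination can add oxidation, particularly in green protoplasts, and evaporation adds osmotic stress.

Next time, cover the wells and compare buffer alone, fresh 5 mM DTT, and DTT plus about 500 U/mL catalase. Add gently, since moving protoplasts give wandering ratios. Image one field every ten seconds and another only at the start and end. If catalase stops the creep, it's peroxide in the medium. If only the frequently imaged field rises, drop to one frame a minute.

Sort your existing traces by treatment and run order too. If the rise follows particular hormones, they may have shifted redox balance so that DTT provokes oxidation inside the cells, making it a false zero for those groups. If DTT stays unreliable, omit it and compare background-subtracted ratios with same-day mock controls.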